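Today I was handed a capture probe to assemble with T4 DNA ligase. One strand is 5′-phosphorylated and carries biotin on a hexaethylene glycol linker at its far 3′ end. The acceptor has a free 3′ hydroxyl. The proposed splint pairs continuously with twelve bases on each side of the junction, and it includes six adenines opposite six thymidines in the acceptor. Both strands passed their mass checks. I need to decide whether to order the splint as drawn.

The linker and the adenine run make me pause, so I should recall when they cause trouble together. That happens when the nucleotide being joined hangs from a flexible tether and unpaired splint bases lie across from that tether. Stacked adenines can then apparently hold the junction farther away than the tether reaches. For hexaethylene glycol in that position, I would use two unpaired thymidines.

Here, though, the splint pairs continuously through the junction. Every one of those adenines has a partner, and the linker only holds biotin at the distant end. Nothing has to stretch across a gap. This is an ordinary nicked duplex, so there is no spacer to design, and replacing the adenines would just create mismatches.

I will order the splint as drawn, anneal the three strands, and ligate in the supplier's usual buffer for the usual time. I expect the nick to seal quickly. I will confirm the full-length probe on a denaturing gel beside a sample without ligase, then purify it.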